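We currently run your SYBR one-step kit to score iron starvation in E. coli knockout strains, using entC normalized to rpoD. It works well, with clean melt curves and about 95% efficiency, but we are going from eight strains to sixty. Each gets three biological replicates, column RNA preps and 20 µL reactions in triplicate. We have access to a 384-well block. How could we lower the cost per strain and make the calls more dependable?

I'd move to 10 µL reactions in duplicate on the 384-well block and keep all three biological replicates. For two genes, that takes you from 1,080 reactions to 720 and cuts master mix use by two thirds.

1. Recheck efficiency with a dilution series at the new volume. With accurate dispensing, 5 µL halves the cost again.
2. Spend some savings on a second Fur target from another operon, such as fhuF, and a second reference, such as gyrA, checked for stability across your strains. Knockouts that alter growth can shift rpoD.
3. Replace individual columns with 96-well plates or magnetic beads, since 180 preps may become your biggest expense. Keep the DNase step and run a no-RT control for each prep.
4. Harvest at matched OD, around 0.4, straight into RNA stabilizer, using one medium batch, because trace iron varies.
5. Include wild type with and without 200 µM dipyridyl in every culture batch, plus pooled RNA and no-template controls on each plate.
6. Set your threshold beforehand, for example twofold on both targets and beyond wild-type scatter. Repeat duplicates differing by over 0.5 cycles, and check hits by iron add-back. If only one target rises, test a third before calling starvation, because another regulator may be responsible even if iron lowers the signal.

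Pilot this on your original eight strains. If the panel grows further, two-step RT-qPCR usually becomes cheaper, while for repeated screening I'd use an entC reporter and confirm hits by qPCR.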